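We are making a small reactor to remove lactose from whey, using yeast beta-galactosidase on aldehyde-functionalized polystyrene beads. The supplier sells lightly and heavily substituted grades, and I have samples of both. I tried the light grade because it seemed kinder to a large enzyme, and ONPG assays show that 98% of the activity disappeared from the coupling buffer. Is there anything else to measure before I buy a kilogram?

Measure the beads themselves, and try the heavy grade before buying. Polystyrene is hydrophobic and adsorbs protein unaided, so your 98% could include a great deal of inactivated lactase. On lignin, another hydrophobic carrier, fewer reactive groups can mean much less activity, apparently because the uncovered surface is harsher than extra tethers. Whether polystyrene behaves alike is uncertain, so check it directly.

Load both grades at 5 mg of protein per gram for equal times, wash them, and compare ONPG hydrolysis per gram. Work out the surviving fraction by dividing bound specific activity by soluble specific activity.

In parallel, quench each grade's aldehydes with sodium borohydride, rinse, and add lactase. Extensive uptake shows that the plastic holds enzyme without covalent coupling.

If you see that along with low surviving activity, try a hydrophilic layer. React fresh beads with 10 mg/mL polyethyleneimine overnight at pH 10, reduce, wash, and adsorb lactase for an hour in 10 mM phosphate, pH 8. Whey salts may loosen ionic binding, so base your purchase on activity after repeated runs in whey.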